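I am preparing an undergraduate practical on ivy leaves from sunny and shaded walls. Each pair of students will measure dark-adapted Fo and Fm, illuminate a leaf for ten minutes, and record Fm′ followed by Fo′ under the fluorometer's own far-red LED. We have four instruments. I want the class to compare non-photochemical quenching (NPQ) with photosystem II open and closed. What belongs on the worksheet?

Most people would have students put their readings straight into NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. Those formulas assume a constant measuring beam, but your far-red LEDs might raise its intensity a little. A stronger beam gives a larger Fo′ and therefore a smaller NPQopen.

Put these steps first, for all four instruments.

1. At the class settings, cycle far-red several times on an inert fluorescent standard and on a blank that does not fluoresce.
2. Where both signals hold steady, go straight to the ivy.
3. Where either shifts, remove the blank offset, then divide far-red readings by the standard's blank-subtracted on/off ratio. This may cancel the shift.
4. Check that it does on another standard of different brightness.

Tell students that corrected NPQopen in wild-type Arabidopsis is only about two thirds of NPQclosed, and ask them to find ivy's ratio for themselves. Award marks for a sound instrument check, and do not require the two NPQ values to agree.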